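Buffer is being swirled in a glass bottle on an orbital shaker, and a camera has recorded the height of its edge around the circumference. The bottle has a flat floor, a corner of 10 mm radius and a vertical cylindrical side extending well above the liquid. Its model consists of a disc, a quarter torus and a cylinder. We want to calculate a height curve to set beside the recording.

Every point of the bottle travels a circle of diameter d₀ at n revolutions per second. The liquid therefore feels gravity plus a rotating horizontal acceleration of (2πn)²d₀/2, which sweeps it across the corner and up the side. The recorded edge thus depends on the wall it crosses.

An arc leaving the floor must turn through 90° + α to join a side leaning inward by α. In conical flasks, a quarter torus consequently leaves a kink, which can lower the simulated crest and tail by a centimetre or more. For corner radius r and maximum radius R, tangency requires joining at height r(1 + sin α) and radius R − r(1 − cos α).

Here the side is vertical, so α = 0, giving height 10 mm and radius R. The quarter torus already ends there, and the model is correct as drawn.

Apply the acceleration in a volume-of-fluid solver and plot the 0.5 liquid-fraction height against angle, just inside any wall film. Judge accuracy from the recording, since flask tolerances are not established for bottles.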